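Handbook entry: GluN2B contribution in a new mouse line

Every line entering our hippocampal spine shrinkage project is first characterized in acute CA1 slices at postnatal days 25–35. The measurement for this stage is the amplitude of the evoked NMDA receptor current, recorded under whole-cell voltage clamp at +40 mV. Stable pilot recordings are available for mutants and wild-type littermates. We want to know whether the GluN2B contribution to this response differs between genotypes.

Use Ro 25-6981 as usual. It misleads when the endpoint is NMDA-induced shrinkage, which follows agonist binding without needing ion flow and calls for a glutamate-site competitor such as conantokin-G. Here the endpoint is the current itself, which Ro 25-6981 does inhibit.

1. Add 20 µM NBQX and 100 µM picrotoxin, because AMPA and GABA-A currents would contaminate the response.
2. Record a stable baseline and monitor series resistance, since a deteriorating recording can mimic inhibition.
3. Apply 1 µM Ro 25-6981 and keep stimulating until the amplitude levels off, because block develops slowly and depends on activity.
4. Calculate the sensitive fraction as 1 − (amplitude in drug / baseline amplitude), so that each cell supplies its own reference.
5. Interleave vehicle recordings to estimate rundown.
6. Compare genotypes using animal means, because cells from one mouse are not independent.

Report the result as Ro-sensitive current. Receptors containing both GluN2A and GluN2B are only partly inhibited, so this fraction understates the total carried by GluN2B-containing receptors.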